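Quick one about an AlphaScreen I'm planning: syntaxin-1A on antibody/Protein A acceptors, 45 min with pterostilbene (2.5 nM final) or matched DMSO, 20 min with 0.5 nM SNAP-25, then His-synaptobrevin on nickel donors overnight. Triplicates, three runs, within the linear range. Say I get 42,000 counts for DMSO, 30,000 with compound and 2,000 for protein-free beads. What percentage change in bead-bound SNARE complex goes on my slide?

My first thought is what the counts depend on. Singlet oxygen has to travel from a donor bead to a nearby acceptor, and pterostilbene is a phenolic antioxidant, so I should ask whether it could intercept that oxygen and lower the signal without affecting any complex.

Singlet oxygen lasts roughly 4 microseconds in water, which means it decays at about 250,000 per second. Even if I give pterostilbene a generous, diffusion-limited quenching constant of roughly 10^10 per molar per second, 2.5 nM adds only 25 per second, or about 0.01%. Explaining this drop would take something like ten micromolar at least. The compound is lipophilic and could collect in the beads, but it would need enormous enrichment, especially as phenols generally quench far below the diffusion limit. I don't find that a plausible explanation here.

I also wonder about optical interference. Pterostilbene absorbs in the ultraviolet, well away from the 680 nm excitation and the 520 to 620 nm emission, and its absorbance at this concentration would be negligible anyway. With DMSO matched and the assay in its linear range, I can take the signal above background as proportional to the complex bridging the beads.

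Subtracting the 2,000 counts from protein-free beads leaves 40,000 for DMSO and 28,000 with compound, a ratio of 0.70. I would therefore put a 30% decrease in bead-bound SNARE complex on the slide, labelled as background-subtracted AlphaScreen signal with 2.5 nM pterostilbene relative to DMSO.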